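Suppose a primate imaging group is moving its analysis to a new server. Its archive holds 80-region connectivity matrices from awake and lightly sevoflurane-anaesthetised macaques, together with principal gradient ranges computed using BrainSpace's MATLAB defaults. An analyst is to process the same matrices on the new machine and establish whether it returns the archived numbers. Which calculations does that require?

Start with how an archived number arises. A connectivity matrix C is thinned to density d, a kernel k turns the remaining connection profiles into similarities, and diffusion embedding with parameter alpha yields a principal gradient g. Its range is R = max(g) − min(g). So R depends on C, d, k, alpha and the software doing the arithmetic.

That dependence matters when judging whether brain states differ. In coarsely parcellated macaque data, narrowing under light sevoflurane is significant with cosine and goes undetected with the defaults. A biological conclusion about these scans would therefore call for several kernels and densities.

Here the quantity wanted is R(new server) − R(archive). It isolates the installation only if C, d, k and alpha all stay fixed. Another kernel would produce a discrepancy even on a flawless machine. An arbitrary sign flip is harmless, since g and −g have the same range.

The analyst should therefore run only normalized angle, 10% density and alpha 0.5, and accept the server if every range agrees within a numerical tolerance set beforehand.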